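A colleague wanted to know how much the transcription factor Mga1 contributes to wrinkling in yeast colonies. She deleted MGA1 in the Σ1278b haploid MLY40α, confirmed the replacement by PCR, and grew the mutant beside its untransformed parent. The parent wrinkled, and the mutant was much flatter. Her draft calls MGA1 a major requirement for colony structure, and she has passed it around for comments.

Comparing a knockout with its own parent is the usual control, but it cannot reveal a shared mutation that amplifies the deletion. MLY40α has one, a RIM15 nonsense allele (1216G>T) that its nominally congenic partner MLY41a lacks. Alone it barely reduces wrinkling, so her control looked sound. However, it strongly enhances mga1Δ and tpk2Δ, which otherwise do little. Her draft describes a double mutant.

The essential revision is to sequence RIM15 in the stocks, remake the deletion in a verified RIM15⁺ parent such as MLY41a, and compare it with that parent. She should grow several isolates together on yeast extract and peptone agar with 0.5% glucose and score them blind on day six, expecting a weak or undetectable effect.

To claim an interaction, she should cross the new knockout to a differently marked rim15Δ strain and compare wild type, both singles and the double within each mating type. MATα colonies are somewhat less complex regardless of RIM15, so simply comparing her old and new knockouts would mix two effects.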